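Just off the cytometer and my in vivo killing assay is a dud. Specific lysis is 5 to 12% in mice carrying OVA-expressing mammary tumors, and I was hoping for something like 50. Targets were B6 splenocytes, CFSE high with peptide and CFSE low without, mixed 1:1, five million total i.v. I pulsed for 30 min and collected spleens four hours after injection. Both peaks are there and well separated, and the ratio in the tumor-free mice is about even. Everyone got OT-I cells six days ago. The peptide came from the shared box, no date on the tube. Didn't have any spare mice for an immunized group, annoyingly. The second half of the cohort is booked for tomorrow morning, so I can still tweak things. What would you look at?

My best bet is that four hours is too short for weakly primed OT-I cells. Tumors often prime poorly, and 50% is more typical of immunized mice. In order, I'd look at these:

1. Killing may be slow or local. Harvest at 16 to 20 hours, and run draining and nondraining nodes alongside spleen. Keep the tumor-free controls, since even naive OT-I cells can start killing overnight.

2. The peptide may be bad, and your CFSE peaks say nothing about loading. Borrow a recently validated SIINFEKL aliquot and pulse at 1 µg/mL for an hour at 37°C, then wash three times before mixing. If you have 25-D1.16 antibody, compare old and new peptide on splenocytes today, using unpulsed cells as background.

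3. The OT-I cells may not have engrafted or expanded. Stain leftover spleen or tomorrow's samples for your congenic marker or tetramer, plus CD44 and granzyme B. Scarce or naive cells point to the transfer or lost tumor OVA, while expanded cells lacking granzyme B suggest poor differentiation.

Save some target mix to check the input ratio. If anyone has activated OT-I cells, culturing them with it overnight gives you a positive control without extra mice.

Analyze the two halves separately. If killing stays low with verified targets and expanded OT-I cells, it's probably real, and I'd confirm it against an immunized group next time.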